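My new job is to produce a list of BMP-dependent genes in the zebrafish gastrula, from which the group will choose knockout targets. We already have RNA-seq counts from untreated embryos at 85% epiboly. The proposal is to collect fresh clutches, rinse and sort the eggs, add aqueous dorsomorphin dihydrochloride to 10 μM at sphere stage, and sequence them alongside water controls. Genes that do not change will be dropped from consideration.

Dropping an unchanged gene only makes sense if BMP signalling was really inhibited. Rinsed eggs still have their chorions, and this treatment is reported to dorsalize intact embryos far less than dechorionated ones. I could get excellent libraries and still discard real targets, so the chorions must come off before dosing.

At about 3 hours, I will put both groups in 0.5 mg/mL pronase until the first chorions collapse, then wash three times in E3. Treating the controls too keeps pronase effects out of my gene list. The embryos will stay submerged in agarose-coated dishes. At sphere, each dish of about 30 gets 5 μL of 10 mM stock, or water, in 5 mL of E3, followed by incubation in the dark at 28°C.

Before paying for sequencing, I will check that treated siblings are elongated at early somite stages. The chorion effect rests on one laboratory's unquantified observation, so I will also keep some intact siblings in drug and in water to see how much it matters here.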